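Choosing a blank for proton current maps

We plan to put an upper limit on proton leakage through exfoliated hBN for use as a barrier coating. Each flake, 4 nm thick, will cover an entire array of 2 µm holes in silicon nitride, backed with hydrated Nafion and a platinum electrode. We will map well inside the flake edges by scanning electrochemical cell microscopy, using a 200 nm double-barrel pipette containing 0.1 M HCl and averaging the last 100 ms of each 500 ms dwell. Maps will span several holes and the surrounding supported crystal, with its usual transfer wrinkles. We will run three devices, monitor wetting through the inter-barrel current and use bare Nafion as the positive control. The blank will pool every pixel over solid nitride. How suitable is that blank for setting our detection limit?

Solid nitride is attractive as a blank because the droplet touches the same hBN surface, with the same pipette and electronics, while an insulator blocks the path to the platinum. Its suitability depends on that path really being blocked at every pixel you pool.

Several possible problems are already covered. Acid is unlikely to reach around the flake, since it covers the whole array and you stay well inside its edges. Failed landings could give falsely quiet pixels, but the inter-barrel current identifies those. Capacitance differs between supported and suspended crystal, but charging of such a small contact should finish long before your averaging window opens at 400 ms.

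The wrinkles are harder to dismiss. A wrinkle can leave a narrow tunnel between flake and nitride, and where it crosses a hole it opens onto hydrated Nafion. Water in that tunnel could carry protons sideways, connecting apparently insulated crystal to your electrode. But could protons from the pipette get into that tunnel in the first place? They would have to cross the crystal above it. In a monolayer, which passes protons, that would be a real concern, and supported wrinkles could add true signal to the blank. Your flakes are 4 nm thick, or about twelve layers. A wrinkle bends that stack without thinning it, and ordinary transfer wrinkles give no reason to expect a break through every layer. Whatever water lies underneath is therefore cut off from the acid. The same holds at the rims, where a droplet overlapping a hole still sits on the full thickness of hBN.

Wrinkled and flat supported pixels should thus both report the noise floor, and any scatter from meniscus shape belongs in a representative background. I am confident the pooled blank is suitable. Go ahead with every pixel over solid nitride, using the mean for each device as its offset and the spread to set its detection limit.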